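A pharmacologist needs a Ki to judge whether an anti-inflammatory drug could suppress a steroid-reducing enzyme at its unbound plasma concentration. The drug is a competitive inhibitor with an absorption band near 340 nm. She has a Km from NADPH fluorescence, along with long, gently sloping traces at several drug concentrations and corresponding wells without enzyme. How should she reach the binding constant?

Ki inherits any error in the IC50, so begin with the signal. Write the fluorescence loss rate as qv + d, where q is fluorescence per unit NADPH, v is enzymatic rate and d is background loss. The blank loses signal at rate b. Subtraction and calibration give

estimated v = v + (d − b)/q.

At the larger rates used for Km, the error may be negligible. An inhibitor that dims NADPH lowers both v and q. Once b − d exceeds qv, the estimate is negative, and no positive calibration factor can repair it.

Product instead obeys P = vt, with essentially no background term. Therefore, stop fresh reactions at one time t within the linear phase and quantify P by chromatography and mass spectrometry, using authentic product and an internal standard. Fit P/P₀ = 1/[1 + ([I]/IC50)^h], with uninhibited yield P₀ and slope factor h.

Then Ki = IC50/(1 + [S]/Km), provided enzyme binding barely depletes the drug. State which Km you used, since readouts can disagree. Experimental support is limited, so check both readouts on shared wells.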